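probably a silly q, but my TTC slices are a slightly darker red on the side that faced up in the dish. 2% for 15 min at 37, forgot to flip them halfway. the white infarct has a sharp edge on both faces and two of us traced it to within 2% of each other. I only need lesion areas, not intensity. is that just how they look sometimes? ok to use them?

Yes, that's how they often look when they haven't been flipped, and they're fine to use. The face against the dish gets less fresh TTC, so it comes out a little paler. With sharp borders on both faces and two tracers within 2%, your areas are sound.

Measure them as you did the rest of the study, using the same face or the average of both, and don't bother restaining. Next time, a timer at seven minutes for the flip will even out the color.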